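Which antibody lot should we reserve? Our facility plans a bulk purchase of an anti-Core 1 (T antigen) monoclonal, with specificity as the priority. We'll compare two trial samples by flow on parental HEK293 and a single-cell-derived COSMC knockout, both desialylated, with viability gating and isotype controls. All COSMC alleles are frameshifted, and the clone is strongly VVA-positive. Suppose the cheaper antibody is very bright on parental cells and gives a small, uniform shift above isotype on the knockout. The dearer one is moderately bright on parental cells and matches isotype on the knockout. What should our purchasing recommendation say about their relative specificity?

The tempting reading is that the cheaper antibody cross-reacts, perhaps with the Tn antigen abundant on the knockout. That depends on the knockout having no Core 1 at all. Frameshifts in every allele and single-cell origin make surviving wild-type cells unlikely, and those would give a bright subpopulation anyway. Viability gating and isotypes make dead cells and generic stickiness less likely too.

But COSMC is the chaperone, and the enzyme that makes Core 1, C1GALT1, is still encoded. Its activity collapses without COSMC, yet I cannot assume that none of it folds. A trace of active enzyme would put a little real T antigen on every cell, and desialylation would expose it. Strong VVA staining shows that Tn is plentiful without excluding that trace. A small, uniform shift is just what a sensitive, specific antibody would then produce.

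Does the dearer antibody's clean result argue against this? Only weakly, because it is also dimmer on parental cells, so the same proportional binding to the knockout could disappear into background. Weak recognition of Tn or of related glycolipid termini by the cheaper antibody remains plausible, and these data cannot separate that from better detection of residual Core 1. Removing the enzyme itself would separate them, since true Core 1 staining should vanish while those cross-reactions should persist.

I am unsure which explanation is right, but confident that the recommendation should say relative specificity is unresolved and that the cheaper antibody may simply be more sensitive. Before committing, I would titrate both on a desialylated C1GALT1 knockout alongside the existing lines. If the cheaper antibody's shift disappears there, I would reserve that lot. If it persists at concentrations giving matched parental staining while the dearer one stays clean, I would reserve the dearer lot.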